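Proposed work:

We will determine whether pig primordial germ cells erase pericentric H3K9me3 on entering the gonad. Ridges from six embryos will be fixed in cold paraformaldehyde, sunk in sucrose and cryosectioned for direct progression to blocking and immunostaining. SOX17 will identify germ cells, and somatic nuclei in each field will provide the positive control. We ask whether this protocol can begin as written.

Colleague's review: I would add a pilot. The claim would rest on one lineage failing to stain while another succeeds, yet lineages need not tolerate the same preparation equally. A target can go undetected in just one of them.

The precedent is the E11.5 mouse, where routinely fixed germ cells can seem to lose H3K9me3 that they actually retain, while somatic nuclei look normal. Epitope availability may be responsible. In pig this is only a suspicion, but it would mimic exactly the erasure you seek.

In mouse the answer is to fix further instead of relying on retrieval. Compare your protocol with adjacent sections post-fixed in 4% paraformaldehyde for 30 minutes at 37 °C. If the artefact operates, these should show more germ cell signal. Keep some ridges fresh for nuclear spreads, and claim erasure only if both added preparations support it.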